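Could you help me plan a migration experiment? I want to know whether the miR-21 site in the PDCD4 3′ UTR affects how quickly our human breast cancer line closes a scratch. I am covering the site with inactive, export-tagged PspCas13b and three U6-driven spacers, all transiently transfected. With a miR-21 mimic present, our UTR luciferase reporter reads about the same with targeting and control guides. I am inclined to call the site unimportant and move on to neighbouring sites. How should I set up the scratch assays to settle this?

Hold off on the scratch assays, because you do not yet know that the site was covered. Shielding happens in the cytoplasm, while U6 guides remain largely in the nucleus, even with export-tagged Cas13b. Your flat result could simply reflect protein with too little guide. Here is the order I would work in.

First, test the spacers with active PspCas13b. Knockdown shows that they can reach their target, although cleavage from U6 does not guarantee blocking from U6.

Second, and most importantly, move the good spacers into a U1 cassette, which makes capped, exported guides. Join roughly 400 bp of human U1 promoter to an adenosine at +1, your 30-nucleotide spacer and the direct repeat. Follow these with the native U1 downstream region of about ten nucleotides and the U1 3′ box. The guide replaces the entire snRNA body, so omit stem-loop 4 and the Sm site, which causes nuclear re-import. The box takes the place of a terminator or polyadenylation signal. Your present protein is suitable, provided it carries no nuclear localisation signal.

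Third, repeat the reporter assay with inactive protein and the same spacers under both promoters. Give each promoter its own non-targeting control. A reporter with the site mutated will show how much recovery full protection could give. If you check export by RNA FISH, include Cas13, since free U1 guides seem unstable.

Fourth, drop the mimic and blot for native PDCD4. Protection from endogenous miRNAs is untested with this design, and most support comes from transient reporter assays, so you need to establish it in your cells.

Finally, compare scratch closure between targeting and non-targeting U1 guides, ideally with two validated spacers. Unchanged migration counts against a role for the site only once you have evidence that you protected it.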